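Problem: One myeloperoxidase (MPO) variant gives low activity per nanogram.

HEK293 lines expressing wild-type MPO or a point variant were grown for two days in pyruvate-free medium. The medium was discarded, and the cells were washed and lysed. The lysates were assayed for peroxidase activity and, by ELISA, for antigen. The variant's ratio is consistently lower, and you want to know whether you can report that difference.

A hasty verdict of peroxide damage in the medium would dismiss a usable result and send you back to repeat the cultures for nothing. That damage affects secreted MPO, which spends hours exposed to hydrogen peroxide from cells and light-exposed medium. It loses activity while remaining detectable by ELISA, so comparisons of secreted enzyme need catalase during culture.

These samples are lysates of washed cells. The enzyme being measured never sat in the medium, and adding catalase there does not raise intracellular specific activity. The lack of pyruvate is therefore no reason to start again.

Proceed with the ordinary calculation. Measure activity and antigen in separate wells, keep both readings within their calibration ranges, and use untransfected lysate to establish background. With the same purified MPO standard in both assays, calculate 100 × active MPO / total MPO. If the difference holds across independent cultures, report that the variant has lower intracellular specific activity. The ratio alone will not tell you whether catalysis, heme incorporation or maturation is responsible.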